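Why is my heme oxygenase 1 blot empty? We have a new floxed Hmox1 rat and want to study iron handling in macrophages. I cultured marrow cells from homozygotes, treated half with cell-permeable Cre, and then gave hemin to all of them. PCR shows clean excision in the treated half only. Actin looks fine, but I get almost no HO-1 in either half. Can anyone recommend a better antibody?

A floxed gene has been altered before Cre ever arrives, and the insertion alone can spoil its splicing or transcription. Both halves of your culture could be deficient, which neither excision PCR nor a new antibody would resolve. The mouse Atf4 allele MGI:4360510 is a precedent, though from a single colony: its cassette disrupts the first splice donor, making it null without Cre.

Repeat the hemin treatment on Cre-free cells from several homozygotes and wild-type littermates. Confirm the response with a separate Nrf2 target, such as Nqo1. Subtract background, normalize to loading, and divide the homozygote HO-1 signal by the wild-type signal.

If wild types are blank too, troubleshoot the assay. Otherwise, a ratio near zero means a null, and you need another allele or a knockdown. A partial shortfall beyond wild-type scatter means a hypomorph, which needs wild-type controls throughout. A ratio near one, with normal rats and protein loss after Cre, supports your design.

Also sequence across both insertions, inspect the splice sites, including those of noncoding exons, and follow up anything suspicious by RT-PCR.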